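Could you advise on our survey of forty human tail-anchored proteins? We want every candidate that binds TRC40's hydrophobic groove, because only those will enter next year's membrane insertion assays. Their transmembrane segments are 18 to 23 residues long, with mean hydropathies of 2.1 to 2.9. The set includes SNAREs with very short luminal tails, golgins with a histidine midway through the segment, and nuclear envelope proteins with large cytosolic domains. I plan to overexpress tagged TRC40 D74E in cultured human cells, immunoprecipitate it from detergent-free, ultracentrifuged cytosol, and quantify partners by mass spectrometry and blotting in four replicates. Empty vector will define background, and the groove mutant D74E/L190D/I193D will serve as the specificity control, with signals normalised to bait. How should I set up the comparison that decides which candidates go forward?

The natural rule would be to advance proteins enriched with D74E over both empty vector and the groove mutant. Because you want every groove binder, that rule is safe only if the mutant loses binding to all of them.

Much of your design is sound. D74E impairs ATP hydrolysis and holds clients in the cytosol, omitting detergent preserves hydrophobic contacts, and ultracentrifugation removes membrane-borne passengers. Bait normalisation handles unequal recovery. Your segments are of suitable length and hydrophobicity, and short luminal tails should be no obstacle. Large cytosolic domains could bind elsewhere on TRC40, which is a good reason to keep a specificity control.

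However, L190D/I193D does not remove the groove. It places two negative charges in a large, flexible hydrophobic surface. That should repel a uniformly apolar helix, but your golgins have a histidine midway through theirs. It could hydrogen-bond with an introduced aspartate, or become protonated beside it and form a salt bridge, an interaction favoured in nonpolar surroundings. Those golgins might then bind the mutant as well as D74E, or better, while still occupying the groove. This is a possibility rather than a known property of your candidates, but replication and normalisation would not reveal it, and you would risk discarding that whole group.

I would therefore make D74E versus empty vector the deciding comparison, using a prespecified enrichment threshold and false discovery rate across your four replicates. Use the bait-normalised mutant comparison as supporting evidence only. Loss of binding supports groove dependence, whereas retained or increased binding leaves a candidate unresolved and still on the list.

For those unresolved candidates, compare D74E binding to the full-length protein and a version lacking its transmembrane segment, at similar expression. Drop a candidate only if binding persists undiminished without the segment. Also treat any protein undetectable in your cells as untested, and express it before deciding.

I expect most true clients to lose binding to the mutant, with the golgins the likeliest exceptions. I am uncertain whether the histidine pairing will occur, but confident that retained binding alone should not exclude anything.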